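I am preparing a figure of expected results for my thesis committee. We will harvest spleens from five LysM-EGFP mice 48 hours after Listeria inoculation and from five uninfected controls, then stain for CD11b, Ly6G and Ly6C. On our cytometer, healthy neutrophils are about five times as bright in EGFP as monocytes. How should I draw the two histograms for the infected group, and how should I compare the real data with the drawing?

Most people would keep the peaks fivefold apart and widen them to allow for inflammation. You should instead draw them nearly coincident, with most of their area shared. The reporter tracks lysozyme promoter activity, which varies with activation and maturity, and the resting gap is lost in established splenic Listeria infection. Keep the fivefold spacing for the control panel. Label the drawing as schematic, because the evidence is too limited to specify an exact overlap or which peak moves.

When the samples arrive, acquire both groups at identical settings. Within CD11b-positive cells, select Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes without looking at EGFP. Then overlay their green histograms and divide the neutrophil median by the monocyte median for each animal. Your prediction is a ratio near five in controls and approaching one after infection.

If the controls separate and the antibody gates remain clear, merged peaks are probably real. Compare each cell type with its uninfected counterpart to learn which shifted, and take all subset counts from the antibody gates.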